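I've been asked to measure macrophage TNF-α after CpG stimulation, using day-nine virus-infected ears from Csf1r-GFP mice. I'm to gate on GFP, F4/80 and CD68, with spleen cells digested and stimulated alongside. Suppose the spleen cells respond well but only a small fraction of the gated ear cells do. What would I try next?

Bad CpG would be the obvious suspect, but responding spleen cells would clear it. That leaves my assumption that familiar markers still pick out one cell type in a disturbed tissue. Disturbance can multiply other cells that wear them. In certain zebrafish mutants, a pacemaker reporter glows widely because cells of the heart's covering carry it too.

If my gate is similarly padded, I'd call the macrophages unresponsive when they were merely outnumbered.

By day nine, infected skin can be dominated by Ly6G+ cells that follow the monocytes but probably don't derive from them. They can show all my markers and even look mononuclear. So before altering the stimulation, I'd add Ly6C and Ly6G clone 1A8, and score TNF-α separately in the Ly6G− and Ly6G+ CD11b+ singlets. Responders should lie among the Ly6G− monocytes. If identities stayed unclear, I'd check separate CX3CR1 reporter mice.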